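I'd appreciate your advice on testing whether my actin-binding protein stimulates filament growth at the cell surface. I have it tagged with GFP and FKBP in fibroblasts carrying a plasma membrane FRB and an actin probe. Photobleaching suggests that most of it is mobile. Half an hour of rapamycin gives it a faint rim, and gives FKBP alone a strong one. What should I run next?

Free the protein from actin first. Filaments can retain even a protein that looks mobile after bleaching, leaving rapamycin little to capture. Give 1 µM rapamycin and 500 nM latrunculin A together, watching every minute for roughly 15–20 minutes. Once actin foci and a clear GFP rim appear, rinse three times within about three minutes with warm, latrunculin-free medium containing 1 µM rapamycin. Record straight away in that medium, because actin returns within minutes. Include a pulse without rapamycin for comparison, and expect to adjust these conditions, which come from one formin.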